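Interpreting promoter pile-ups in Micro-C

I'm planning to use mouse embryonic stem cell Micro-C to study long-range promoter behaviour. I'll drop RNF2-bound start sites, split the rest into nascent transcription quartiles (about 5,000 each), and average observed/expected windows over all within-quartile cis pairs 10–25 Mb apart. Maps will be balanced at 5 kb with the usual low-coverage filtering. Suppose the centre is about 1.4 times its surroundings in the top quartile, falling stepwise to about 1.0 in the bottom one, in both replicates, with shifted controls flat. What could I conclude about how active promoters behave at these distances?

It helps to follow a cell up to the moment its contacts are fixed. If it is harvested first, it spends several minutes detaching, rounding up and being washed, and its transcription may begin to change. Chromatin meanwhile mostly jiggles within a few hundred nanometres, whereas loci 10–25 Mb apart are typically a micrometre or more from each other. A long wait could weaken existing associations, but a routine harvest is unlikely to create new ones ranked by earlier transcription. The few percent of cells in mitosis would mainly dilute the signal.

Once fixed, an active promoter meets the nuclease with more exposed DNA than a silent one, so its recovery differs. Balancing removes most of that difference, although any residue would track your quartiles and escape the shifted controls. To produce 1.4 alone, it would have to raise each promoter's distant contacts by about 18%. That would draw a cross through the whole window, with the centre merely equal to the product of its arms. A compact spot above its surroundings argues against this, and you can verify it from the central row and column you already have.

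While alive, that promoter also tends to sit among other active regions. However, compartment association generally extends over hundreds of kilobases or more, lifting the flanks along with the centre, so your local ratio largely accounts for it.

You could reasonably conclude that active promoters preferentially contact one another across 10–25 Mb, with a strength graded by transcription and reaching about 40% above local background. With RNF2-bound sites removed, conventional Polycomb contacts are an unlikely explanation. This is a population average over rare encounters, so it doesn't imply stable loops or fixed partners. It also leaves open whether transcription causes the association or accompanies the factors that do, which would take an acute perturbation to separate.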